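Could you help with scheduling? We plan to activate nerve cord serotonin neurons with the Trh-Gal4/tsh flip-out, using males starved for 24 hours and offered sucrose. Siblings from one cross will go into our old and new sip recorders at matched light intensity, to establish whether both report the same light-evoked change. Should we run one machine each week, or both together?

Your cells are defined by a marker combination, and markers can take in unintended populations. Primers meant for one diatom genus, for instance, also amplify another in Arctic water and inflate its species count. The harm comes when the whole signal is assigned to the intended group.

This flip-out can include a few brain cells in the lateral subesophageal and posterior lateral protocerebral clusters, the former apparently sugar-responsive from their position. Longer sips thus belong to those cells and the cord jointly until they are tested apart. But you are asking whether two instruments agree. Both get siblings with the same expression on average, so whichever neurons drive the change, your comparison holds.

Use the cross as it is, and run both machines together over several mornings. Assign siblings randomly to machine and to lit or unlit groups, then estimate the difference between the two light effects, with its confidence interval.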